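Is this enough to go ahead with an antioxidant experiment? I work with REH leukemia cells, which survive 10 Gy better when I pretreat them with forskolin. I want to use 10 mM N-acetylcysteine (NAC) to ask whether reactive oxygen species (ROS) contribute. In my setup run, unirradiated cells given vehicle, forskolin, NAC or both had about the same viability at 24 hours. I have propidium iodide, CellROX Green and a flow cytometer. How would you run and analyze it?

Your agonist is forskolin, and your cells tolerate it together with NAC, so go ahead as planned. NAC becomes misleading in B-cell precursor leukemia cells when it is paired with 8-CPT-cAMP or the EPAC-selective analog 8-pCPT-2′-O-Me-cAMP. Those mixtures cause apoptosis on their own, which imitates a loss of protection and calls for ascorbate instead. Forskolin does not share that behavior, and your setup run already includes the control that would have exposed it.

1. Seed at 4 × 10⁵ cells/mL. Prepare vehicle, forskolin, NAC and forskolin plus NAC, with one set for irradiation and one for sham treatment.
2. Give NAC for an hour, add your usual forskolin dose, and deliver 10 Gy after another 45 minutes.
3. Two hours after irradiation, measure CellROX Green in an aliquot to see whether NAC lowered ROS in the forskolin-treated cells. For a staining control, use 25–50 μM hydrogen peroxide for 30 minutes, with and without NAC.
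4. Measure propidium iodide uptake at 24 hours. Radiation alone should kill around a third of the cells.
5. For each treatment, calculate radiation-specific killing as 1 − (irradiated viability / sham viability).
6. Take vehicle killing minus forskolin killing as the protection without scavenger. Take NAC killing minus combination killing as the protection with scavenger. Compare the two across independent repeats.

If NAC reduces both ROS and protection, read that in the ordinary way, as support for a ROS contribution. A partial reversal is what you should expect with forskolin. As with any inhibitor result, back it up using a second compatible scavenger. If ROS fall while protection holds, that argues against dependence, and if ROS do not fall, the question remains untested.

State your conclusion for forskolin specifically. It induces more ROS than 8-CPT-cAMP does, so the answer may differ between agonists.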